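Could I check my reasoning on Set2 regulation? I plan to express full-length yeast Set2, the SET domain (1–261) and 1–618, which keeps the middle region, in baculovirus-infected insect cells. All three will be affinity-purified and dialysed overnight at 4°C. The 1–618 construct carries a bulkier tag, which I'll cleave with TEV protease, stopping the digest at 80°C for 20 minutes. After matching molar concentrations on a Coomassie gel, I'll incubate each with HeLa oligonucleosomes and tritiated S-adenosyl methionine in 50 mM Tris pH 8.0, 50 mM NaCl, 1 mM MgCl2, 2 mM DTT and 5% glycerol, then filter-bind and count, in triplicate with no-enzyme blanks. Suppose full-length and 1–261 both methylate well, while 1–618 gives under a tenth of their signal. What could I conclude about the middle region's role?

I'm tempted to read this as autoinhibition: the middle region suppresses the SET domain, and the C-terminus relieves that suppression in full-length Set2. But that needs the three proteins to differ only in sequence, and they don't. Only 1–618 goes through TEV digestion and then 20 minutes at 80°C.

Could that alone cost more than 90% of its activity? Easily. Set2 comes from a yeast that grows at about 30°C, and I'd expect its catalytic domain to unfold well below 80°C. A long construct with zinc-binding, cysteine-rich regions is much more likely to aggregate than to refold on cooling. Heat that kills TEV will very probably kill Set2 too.

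Would the normalisation cancel that loss? Coomassie stains active and denatured polypeptide alike, so matching bands would give me equal amounts of protein with very different amounts of working enzyme. The no-enzyme blanks only correct background counts. The truncation might also fold poorly on its own, but I couldn't see that beneath the heat damage.

So I could conclude nothing about the middle region from this result, because heat inactivation is the likeliest explanation. I'd drop the heating, cleave at 4°C, and remove TEV and the tag by affinity capture or gel filtration, ideally using the same tag and handling for all three. Heating an aliquot of 1–261 would test the artefact directly. If unheated, monodisperse 1–618 still gave low activity, autoinhibition would become credible, especially if cutting away the middle region restored activity.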